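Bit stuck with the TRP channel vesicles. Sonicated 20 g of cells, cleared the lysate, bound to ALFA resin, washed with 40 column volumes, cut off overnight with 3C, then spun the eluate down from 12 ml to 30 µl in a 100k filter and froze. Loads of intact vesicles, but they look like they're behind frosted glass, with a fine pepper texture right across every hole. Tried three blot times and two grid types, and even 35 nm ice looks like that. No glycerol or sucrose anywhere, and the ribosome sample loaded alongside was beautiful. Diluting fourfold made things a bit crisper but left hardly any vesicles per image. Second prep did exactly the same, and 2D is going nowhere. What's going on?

Your best bet is a background of soluble protein, probably including the 3C, which calls for size exclusion before freezing, even after extensive washing. You concentrated the eluate 400-fold, and a 100k filter keeps everything above its cutoff. It can also retain much smaller proteins once vesicles foul it, especially GST-tagged 3C, which dimerises. That would explain why thin ice doesn't help and why dilution costs you vesicles as fast as it removes background.

To check, spin an aliquot at 100,000 g for 45 minutes and run supernatant and pellet on a gel beside your 3C stock. A matching band implicates the protease. Many bands suggest lysate carryover or proteins leaking from vesicles overnight. Free channel or its fragments would point to damage, calling for gentler sonication and a shorter digest.

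For the next prep, concentrate only to 500 µl, spin at 10,000 g for 2 minutes, and run it over a Superose 6 Increase 10/300 in elution buffer. Collect the vesicles at the void, typically 8.5 to 9 ml. Most soluble protein enters the beads and elutes later, whichever the source. Then concentrate the void fractions to about 30 µl in a fresh filter and freeze straight away. Also titrate the 3C down, try two to four hours of cleavage, and remove tagged protease with its matching resin.

If column losses are too high, check later fractions for small vesicles. Failing that, pellet the vesicles, wash once and gently resuspend in 30 µl, accepting some risk of clumping. Should the clean sample be sparse, incubate it on graphene oxide grids for a few minutes or use repeated applications. Before collecting again, screen for clean ice between vesicles, comparing with pre-column eluate at matched vesicle concentration and ice thickness.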